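It would be easy to decide that the protein Bcl-xL cannot inhibit a calcium-release channel, since a well-folded version lacking its membrane anchor can have no effect. Yet the whole protein inhibits, possibly because the anchor positions it at the membrane. A healthy protein can seem idle when an assay omits its usual contacts.

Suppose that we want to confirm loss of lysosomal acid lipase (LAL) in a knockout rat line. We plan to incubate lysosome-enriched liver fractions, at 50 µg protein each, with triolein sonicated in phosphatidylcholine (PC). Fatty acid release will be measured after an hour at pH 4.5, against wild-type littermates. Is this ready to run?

The plan puts an enzyme on a much simpler surface than its natural one. Where surroundings help a protein to dock and work, leaving them out lowers its apparent activity.

| Role | Channel assay | Lipase assay |
|---|---|---|
| Protein | Bcl-xL | LAL |
| Missing support | Membrane anchor | Negatively charged lipids |
| False verdict | No inhibition | Little deficiency |
| What to repair | Protein | Emulsion |

Here the wild-type rate suffers, while other acid lipases carry on in both genotypes. A good knockout line could be rejected.

LAL is known to work poorly with PC alone, and knockout mouse liver fractions can show roughly 100% of wild-type activity. Rats may do likewise, so run a pilot first. Emulsify 300 µM triolein with 45 µM PC/phosphatidylinositol (3:1 molar), which supplies negative charge, and compare it with PC alone on the same fractions. Test each with and without 20 µM Lalistat 2, an LAL inhibitor. The charged emulsion should widen the genotype gap. Use its inhibitor-sensitive rate to measure LAL, and keep PC alone for the other lipases.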